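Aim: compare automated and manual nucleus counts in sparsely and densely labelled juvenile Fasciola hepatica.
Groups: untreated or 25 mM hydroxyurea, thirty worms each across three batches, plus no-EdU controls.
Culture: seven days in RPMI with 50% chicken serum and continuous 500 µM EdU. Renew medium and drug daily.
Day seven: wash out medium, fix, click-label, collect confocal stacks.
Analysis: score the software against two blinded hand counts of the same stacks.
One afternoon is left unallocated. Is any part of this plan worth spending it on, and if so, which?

The label begins in the medium, where seven days in 50% serum could allow EdU to be degraded or consumed. Daily renewal at 500 µM makes exhaustion unlikely, and a modest loss would only change how many nuclei are labelled. From the medium, EdU enters cells and is incorporated during DNA synthesis. Prolonged exposure may slow division, and labelled cells will pass the label to daughters that differentiate and migrate. Those effects would matter if the count were meant to measure proliferation rate or stem cell number, but here a labelled nucleus is simply an object for the software and two people to find.

Hydroxyurea should reduce incorporation and so supply the sparse condition. When it is washed out, arrested cells could resume synthesis using residual EdU. However, the same wash removes the external label, fixation follows, and any additional nuclei would be visible to both counting methods. The drug might also alter nuclear size or brightness, so a difference in software performance should be read as applying to these two kinds of specimen, without being attributed wholly to density. That affects the wording of the result and needs no further experiment.

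At fixation and click labelling, unincorporated EdU is largely washed away, while incorporated EdU stays in the DNA. Dye could stick elsewhere, and the gut or tegument could autofluoresce, but the no-EdU controls will reveal such objects. Poor reagent penetration or signal loss with depth could hide real nuclei, although these would be missing from the same stacks for every counter.

Finally, the fluorescence becomes a number. Touching nuclei may be merged and dim ones missed, which is precisely the behaviour the comparison is meant to measure. Two blinded hand counts show how uncertain the reference is, and thirty worms per group across three batches allow for variation between preparations.

Each plausible diversion of the label therefore either affects both methods alike or is already measured by the design. No part of the plan needs the spare afternoon, and the work should proceed as written.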